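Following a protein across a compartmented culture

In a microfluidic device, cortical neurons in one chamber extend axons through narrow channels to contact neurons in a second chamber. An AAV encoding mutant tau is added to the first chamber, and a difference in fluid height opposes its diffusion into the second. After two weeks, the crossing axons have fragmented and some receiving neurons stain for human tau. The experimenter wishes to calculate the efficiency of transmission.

Most people would first run a GFP vector in a parallel device, see no green receiving cells, and attribute every tau-positive cell to protein transfer. Yet fluidic isolation does not stop particles carried inside axons. Their release from disintegrating terminals is a leading explanation for the staining. GFP leaves axons healthy, so its confinement provides no grounds for preferring protein transfer, however much vector is used.

The informative control puts the reporter inside a dying projection. Prepare devices with a damaging tau dose, a harmless tau dose, GFP alone, and GFP plus the damaging dose. Hold capsid, promoter and culture time constant, give both GFP conditions equal total particles, and score source survival and axon integrity.

GFP that crosses only when axons fragment marks the spread as nonspecific. Tau that crosses alone, despite fragmentation and sensitive GFP detection, favors protein transfer.

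Vector release has been inferred only indirectly, and leaked GFP could also be taken up. Examine receiving cells for transgene RNA, and assay vector genomes after isolating them from incoming axons. Until then, report the fraction stained without calling it a transmission efficiency.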